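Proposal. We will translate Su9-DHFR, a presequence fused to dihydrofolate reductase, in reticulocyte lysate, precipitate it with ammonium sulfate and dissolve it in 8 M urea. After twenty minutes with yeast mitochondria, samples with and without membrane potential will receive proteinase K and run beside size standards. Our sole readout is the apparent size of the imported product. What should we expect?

Review. Protease-resistant material outside the mitochondria might cause concern, but the sample without potential will identify it. The preparation also catches my eye, since separating and unfolding a protein can shed its weak partners. With strong presequences such as Su9, this can lower import, probably through loss of lysate targeting factors, and that would matter if you were measuring efficiency.

You are measuring only where a band runs. Fewer molecules may enter, but those that do meet the same processing peptidase and are cut at the same sites. Keeping the precursor in lysate, the better choice for maximal loading, would not change that answer. Proceed as written, and expect a protected, potential-dependent product roughly seven kilodaltons smaller than the precursor.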